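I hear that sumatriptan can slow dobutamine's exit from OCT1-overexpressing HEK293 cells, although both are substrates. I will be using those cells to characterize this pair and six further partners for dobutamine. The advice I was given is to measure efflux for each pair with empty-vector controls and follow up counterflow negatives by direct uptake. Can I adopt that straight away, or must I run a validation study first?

Yes, adopt it now. Direct efflux measurement reveals slowing that a score for faster release would dismiss. Preload with 1 µM dobutamine for 60 minutes, wash twice at 37 °C, and add buffer with or without 10 µM partner. Compare remaining dobutamine at 2, 5 and 10 minutes, including similarly loaded empty-vector cells. Expect about twice the retention with sumatriptan, while each other partner needs its own measurement.

For counterflow negatives, direct uptake is the first alternative to try, though it may not settle every compound. Keep each negative unresolved until you have that result.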